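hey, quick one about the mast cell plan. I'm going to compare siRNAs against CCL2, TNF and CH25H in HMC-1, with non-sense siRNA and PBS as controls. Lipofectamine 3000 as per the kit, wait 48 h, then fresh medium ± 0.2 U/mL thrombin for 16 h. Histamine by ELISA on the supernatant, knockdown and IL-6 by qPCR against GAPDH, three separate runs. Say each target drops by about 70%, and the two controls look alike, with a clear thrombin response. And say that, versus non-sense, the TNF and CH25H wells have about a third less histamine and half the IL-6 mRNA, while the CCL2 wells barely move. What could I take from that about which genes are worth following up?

Lipid transfection protocols were largely built on adherent cells, which take up complexes readily and stay put during medium changes. HMC-1 grow in suspension, so delivery could be poor and cells could be lost when you spin them down. Your 70% knockdown would settle delivery, and handling losses shouldn't single out the same two targets across three runs.

Sick cells could also mimic suppression, since a third fewer cells could explain a third less histamine. But non-sense matching PBS, with a clear thrombin response, argues against reagent toxicity, as do the unchanged CCL2 wells. Cell loss alone also wouldn't halve IL-6 relative to GAPDH. Toxicity specific to both active siRNAs is possible but less likely, and a viable count at harvest would check it.

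I'd follow up TNF and CH25H as candidate contributors to histamine output and IL-6 expression in HMC-1. Use your no-thrombin wells to see whether they reduce the thrombin response or the baseline, since 16 h of histamine accumulation includes constitutive release. Then confirm each with an independent siRNA to check the effect is on target. CCL2 is lower priority, though a 70% mRNA drop doesn't exclude a role.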